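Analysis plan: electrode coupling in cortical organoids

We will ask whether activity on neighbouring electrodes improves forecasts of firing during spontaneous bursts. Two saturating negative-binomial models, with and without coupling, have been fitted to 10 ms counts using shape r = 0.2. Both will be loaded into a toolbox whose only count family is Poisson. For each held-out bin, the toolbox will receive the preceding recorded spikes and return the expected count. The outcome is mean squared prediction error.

The usual approach is to load the fitted parameters unchanged, and its weakness is that the count distribution gets left behind. That matters when a model feeds on its own sampled spikes. Surplus zeros at high rates seem to extinguish saturated bursts, so Poisson draws tend to give frequent bursts that last too long.

In this analysis, every spike history comes from the recording and no count is ever drawn. Given that history and the fitted parameters, the expected count is identical under either family. We will therefore load the parameters as usual.

1. We will transfer the biases, filters, adaptation terms and saturating function without refitting.
2. We will confirm on a short segment that the toolbox returns the same means as the fitting code.
3. We will average (observed count − expected count)² over held-out burst bins for each model.
4. We will report the paired difference for each organoid.

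Our conclusions will concern prediction one bin ahead, since accuracy there does not show that a model can generate bursts unaided.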